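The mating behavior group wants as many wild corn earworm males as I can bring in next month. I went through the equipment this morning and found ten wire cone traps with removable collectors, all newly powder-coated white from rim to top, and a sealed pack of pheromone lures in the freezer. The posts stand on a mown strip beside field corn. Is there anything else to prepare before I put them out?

Wire cones lose catch when they are dull gray against the crop, since night-flying males seem to rely on brightness along with scent. That is when a white cheesecloth wrap earns its keep. Mine are already white on both cone and collector, and nothing on the mown strip will hide them, so there is no dullness to correct. I will set them out as they are, center a lure in each entrance at the customary 1 to 1.5 meters, and collect the moths early each morning.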